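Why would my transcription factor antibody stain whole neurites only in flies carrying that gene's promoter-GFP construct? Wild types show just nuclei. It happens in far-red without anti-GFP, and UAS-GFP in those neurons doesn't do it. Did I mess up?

Probably not. My bet is that the construct includes the start of the gene's coding sequence, making a GFP fusion that carries your antibody's epitope but lacks the nuclear localization signal. A short stretch can be enough, even in a construct described as promoter-only. Your UAS-GFP result argues against bleed-through or cross-reaction with GFP.

1. Sequence from the 5′ UTR into GFP, since maps can omit retained codons, and compare the translation with the immunogen. Overlap would largely settle it.
2. If that's unclear, blot reporter and wild-type extracts. A reporter-only band detected by both your antibody and anti-GFP confirms a fusion.
3. If there's no fusion, test an independent insertion, since the insertion site or background could alter the endogenous protein.

With a fusion, the reporter can still mark cells, but staining in those flies can't independently validate it, because even wrongly labeled cells would be double-positive. Use an antibody against another region, or HCR against sequence absent from the construct.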